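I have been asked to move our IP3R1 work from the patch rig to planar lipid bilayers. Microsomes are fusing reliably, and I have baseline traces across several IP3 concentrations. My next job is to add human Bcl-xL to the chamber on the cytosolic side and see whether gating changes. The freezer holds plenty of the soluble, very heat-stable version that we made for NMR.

That NMR stock lacks the C-terminal anchor, and a channel in a bilayer is still a membrane target. An unchanged trace could therefore be a false negative. Heat stability does not establish activity, and Bcl-2's tolerance of the same deletion does not transfer to Bcl-xL.

I will prepare residues 1–233 with an N-terminal tag and obtain an intact mass, since bacterial clipping of the tail can escape a gel. Before using the rig, I will titrate 8–500 nM protein against dye-filled liposomes with 100 nM Bax and 20 nM cBid. I want release halved at tens of nanomolar, relative to wells without Bcl-xL.

At submaximal IP3, I will then compare 0.1, 0.3 and 1 µM full-length protein with vehicle and the NMR stock. Purified anchorless Bcl-2 will be my positive control, and liposome-active, full-length K87D will test specificity. Support for the anchor requirement is limited and comes from patches, so I will claim it for bilayers only if the complete protein inhibits and the short one fails.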